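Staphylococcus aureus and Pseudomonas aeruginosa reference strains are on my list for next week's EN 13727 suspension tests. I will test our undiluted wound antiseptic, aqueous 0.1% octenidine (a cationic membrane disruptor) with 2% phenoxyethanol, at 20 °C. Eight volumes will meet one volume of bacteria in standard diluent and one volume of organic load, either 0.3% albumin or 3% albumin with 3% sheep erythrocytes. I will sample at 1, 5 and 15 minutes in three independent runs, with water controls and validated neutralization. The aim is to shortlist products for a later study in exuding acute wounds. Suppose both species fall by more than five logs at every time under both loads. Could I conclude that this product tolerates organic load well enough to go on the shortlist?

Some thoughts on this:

The soils in EN 13727 represent protein and blood contamination in medical settings, and the mixing ratio dilutes them tenfold. The heavier condition therefore contains 3 g/L albumin and 0.3% erythrocytes, with the product at 80% strength. Acute wound exudate contains roughly 20 to 30 g/L albumin, so the test could understate how much octenidine is lost to binding.

At 0.8 g/L, octenidine dihydrochloride is about 1.3 mM, against about 0.045 mM albumin, an excess of nearly thirtyfold. Mixing the product equally with exudate would give about 0.8 mM against 0.2 mM, or fourfold. That is a narrower margin and could slow killing. However, octenidine acts at a few to a few tens of milligrams per liter, so even 90% binding would leave about 50 mg/L, with phenoxyethanol also contributing. The heavier protein load is unlikely to make a strong pass misleading for a product applied undiluted.

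The kind of soil matters too, because cationic agents can be captured by polyanions such as mucin or cartilage chondroitin sulfate, which albumin mimics poorly. Acute exudate is mainly derived from plasma, with some blood cells. Albumin and erythrocyte membranes therefore provide reasonable stand-ins for its main protein and lipid binding sites.

Octenidine carried into the recovery medium could keep killing after sampling and inflate the reduction, especially at one minute. Validated neutralization addresses that, while the water controls account for losses unrelated to the product. Finally, reductions beyond five logs everywhere may all lie at the counting limit, concealing some slowing by the heavier soil. That would prevent ranking products or claiming that soil has no effect, but a shortlist needs only a threshold to be met.

Yes, that result in both species across three independent runs would justify shortlisting the product, with good confidence. The screen suits the decision, and performance in actual wounds is the question for the later study. Next week's tests can be run as described.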